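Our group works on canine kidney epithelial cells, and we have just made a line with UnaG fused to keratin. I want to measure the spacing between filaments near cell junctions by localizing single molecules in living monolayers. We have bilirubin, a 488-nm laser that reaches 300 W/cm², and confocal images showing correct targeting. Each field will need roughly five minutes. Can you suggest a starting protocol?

Strip oxygen from the medium just before imaging, using 560 µg/mL glucose oxidase and 400 µg/mL catalase, and provide 0.3–1 µM bilirubin. Put these in high-glucose DMEM without phenol red, containing 75 mM HEPES at pH 8 and 2% w/v glucose.

Photo-oxidation drives UnaG's blinking, which makes aeration seem necessary. Yet blinking carries on with scavenger, and molecules shine about five times longer, giving you more photons. The mixture also guards against laser-induced freezing of cell movement.

Protection has limited support beyond Cos7, so watch exposed and unexposed monolayers for several hours, checking organelle traffic and viability.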